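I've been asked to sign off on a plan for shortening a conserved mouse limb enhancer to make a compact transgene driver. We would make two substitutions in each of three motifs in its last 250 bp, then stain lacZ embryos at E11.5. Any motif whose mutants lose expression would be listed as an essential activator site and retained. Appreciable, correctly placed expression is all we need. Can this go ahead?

So we'd be deciding what can be removed by seeing what can be damaged. Those needn't match: a spoiled component may stall machinery that would run with the whole section taken out.

In a limb enhancer, several substitutions can each abolish staining while truncation past the same site leaves it, possibly because a disrupted complex disables the remainder. I don't know how common that is. If it happens here, we'll keep 250 unnecessary bases and mislabel the motifs as essential.

I'll add two nested truncations, at about 260 and 300 bp, beside the full-length enhancer and substitutions. If one gives adequate, correctly placed staining, it is our candidate driver, whatever the substitutions do.

The activator list needs more care. Where substitutions silence and truncation doesn't, I'll ask for 50–80 bp inversions around the motif, mutated and unmutated. If both express, I'll favor local disruption. But we might instead have trimmed away an activator along with its opposing repressor. Before striking any motif off, especially one that inversion fails to rescue, I'll have its neighbors mutated alone and with the original substitution, and look for increased or recovered staining.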